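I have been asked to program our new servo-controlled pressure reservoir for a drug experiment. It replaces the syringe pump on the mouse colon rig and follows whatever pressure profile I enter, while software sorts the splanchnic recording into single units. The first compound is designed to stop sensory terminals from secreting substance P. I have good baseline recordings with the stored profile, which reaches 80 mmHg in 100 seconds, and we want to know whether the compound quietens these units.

Ordinarily I would reuse the stored profile, but such brief distension recruits no detectable substance P component, whatever generates the pressure. An effective inhibitor could look useless. I will instead program a climb to 120 mmHg over about 10 minutes, where roughly a third of overall firing should be peptide dependent. I will normalise to the peak increase in the second of two gentle 40 mmHg ramps run before treatment, then compare drug with vehicle. The evidence is slim, so I need 10 µM aprepitant, an NK1 antagonist, to reduce firing on this rig before I trust a negative result.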